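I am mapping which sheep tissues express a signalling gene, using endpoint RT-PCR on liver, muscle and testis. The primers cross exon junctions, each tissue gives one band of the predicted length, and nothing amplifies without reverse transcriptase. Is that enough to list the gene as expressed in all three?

Best answer: Not yet, since length cannot distinguish your gene from a transcribed retrocopy. These reinserted mRNAs preserve exon junctions, and their RNA also needs reverse transcriptase to amplify. For mouse Rap1a, they produce the expected band even in true knockouts.

Start by searching the available sheep assemblies with the spliced sequence. Align any intronless matches with your gene. If both primer sites are conserved, sequence several cloned products per tissue, or digest at a site unique to the parent. List only tissues that yield parental sequence or the diagnostic fragments.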